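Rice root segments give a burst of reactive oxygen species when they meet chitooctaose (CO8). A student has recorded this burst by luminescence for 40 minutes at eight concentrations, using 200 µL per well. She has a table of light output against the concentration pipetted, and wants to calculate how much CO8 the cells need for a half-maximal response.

Start from what the cells encounter. Root chitinases cut CO8 into weaker elicitors, so with first-order loss an applied dose C0 becomes C0 × exp(−kt), where k = ln(2)/half-life. Integrating over a recording of length T gives a mean remaining fraction of (1 − exp(−kT))/(kT).

On Medicago roots, the half-life can be about 10 minutes, which leaves an average of one third over 40 minutes. Pipetted doses therefore overstate exposure. That fraction cannot correct an EC50, because the burst comes early and larger fragments remain active.

The remedy is to reduce k while the cells respond. Pretreat for 30 minutes with the chitinase inhibitor acetazolamide at 1 mM, and include it at 1 mM with every CO8 dose. In Medicago, this strengthens the burst and makes calcium responses quicker and more sensitive.

Run a solvent-matched series alongside, subtract the respective blanks, and report both apparent EC50 values from separate Hill fits. Rice may degrade CO8 at another rate, so follow the bath by MALDI-TOF mass spectrometry with and without inhibitor.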